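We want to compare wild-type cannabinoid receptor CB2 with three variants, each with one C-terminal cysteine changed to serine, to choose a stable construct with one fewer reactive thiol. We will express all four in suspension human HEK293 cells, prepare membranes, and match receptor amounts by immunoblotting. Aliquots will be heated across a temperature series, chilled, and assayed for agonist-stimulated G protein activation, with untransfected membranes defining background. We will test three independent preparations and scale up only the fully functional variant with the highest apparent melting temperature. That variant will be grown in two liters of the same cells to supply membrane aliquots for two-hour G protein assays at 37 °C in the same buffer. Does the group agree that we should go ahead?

The main question for me is whether the ranking from this screen will carry over to the final use. Thermal stability depends on a receptor's surroundings, so a winner in membranes can lose after detergent extraction or expression in a host that modifies it differently. Here, both stages use HEK293 membranes, the same buffer and a G protein readout. Growing two liters changes the quantity while leaving those conditions essentially intact.

The substitutions themselves deserve thought, because C-terminal cysteines in GPCRs can be palmitoylated, and losing that anchor can alter coupling or trafficking. Immunoblotting also counts misfolded receptor along with active receptor. But wild type is included, and only a fully functional variant can advance. A variant with substantially impaired coupling or folding should show weaker activation at matched receptor amounts, and any loss of stability would appear in its heating curve.

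Heating could also damage G proteins or other membrane components, so the apparent melting temperature need not describe CB2 unfolding alone. That would matter if the aim were a thermodynamic measurement. For choosing a reagent, the membrane background is shared across constructs, and retained signaling is the property needed. If another component failed first, the variants would tend to tie, and choosing among equally functional ones would cost little.

Finally, a melting temperature does not directly give a lifetime over two hours at 37 °C. For the ranking to reverse, though, the variants would need appreciably different temperature dependences of inactivation. They differ by single conservative changes outside the transmembrane core, so they probably lose activity by the same route. They also stay in a mammalian bilayer at the receptor's normal temperature, which gives me no particular reason to expect rapid failure.

I agree that you should go ahead as planned. I am reasonably confident that this comparison, across three independent preparations, will select a suitable construct for the intended assays.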